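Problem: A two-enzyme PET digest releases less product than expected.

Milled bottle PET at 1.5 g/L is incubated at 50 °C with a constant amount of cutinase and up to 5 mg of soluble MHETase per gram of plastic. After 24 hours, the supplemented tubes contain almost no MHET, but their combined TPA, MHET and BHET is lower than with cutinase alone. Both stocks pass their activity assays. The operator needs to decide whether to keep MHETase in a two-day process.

Repeat the dose series over the full two days before dropping the MHETase. Even small amounts of the free enzyme can hold back PET breakdown from the start, whereas clearing MHET helps only after enough would have accumulated to inhibit the cutinase. A downward trend at 24 hours can therefore turn into a peak at a moderate dose around 48.

Keep the cutinase and solids at process levels, and use MHETase-to-cutinase molar ratios of 0, 1:6, 1:3, 1:2 and 1:1. Withdraw samples at 12, 24, 36 and 48 hours, going longer if the mixtures are still catching up.

To obtain conversion, multiply the total moles of the three products by 192.2 g/mol and divide by the starting PET mass. Divide this by the cutinase-only conversion for the same hour. A value below one means net interference, however small the MHET peak looks. Select the dose with the highest value at your two-day harvest.

This behavior is not seen in every laboratory, and its timing may shift with other enzymes or higher solids. Verify the selection in a fresh series.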